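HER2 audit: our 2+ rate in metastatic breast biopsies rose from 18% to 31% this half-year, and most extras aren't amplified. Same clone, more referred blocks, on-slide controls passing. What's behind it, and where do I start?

My best bet is the referred blocks, through different fixation and processing or a different mix of specimens. Passing controls show that the staining run worked, but say nothing about how the patient's tissue was handled.

Start by splitting the 2+ rate for both periods into in-house and referred cases, then by source and biopsy site. Check the denominators, since with fewer than about 100 cases per period this could be chance.

- If only referred cases are high, ask about ischaemic time (under an hour), fixation (6 to 72 hours in neutral buffered formalin), decalcification and alcohol-fixed cytology. Look for edge-heavy staining, agree handling requirements, and check whether centres are selectively sending equivocal cases.
- If both groups rose, suspect scoring drift, especially with the attention on HER2-low. Have two pathologists blindly rescore 20 to 30 slides from both periods, then hold a consensus session.
- If the newer slides really are darker, check antibody and detection lots, retrieval and servicing dates. Restain a few earlier 1+ blocks, because a 3+ control can hide upward drift, and add 1+ and 2+ controls if you lack them.

If it remains unexplained, exchange ten cases with another laboratory. Meanwhile, keep sending every 2+ for ISH, and don't weaken a validated protocol to bring the rate down.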